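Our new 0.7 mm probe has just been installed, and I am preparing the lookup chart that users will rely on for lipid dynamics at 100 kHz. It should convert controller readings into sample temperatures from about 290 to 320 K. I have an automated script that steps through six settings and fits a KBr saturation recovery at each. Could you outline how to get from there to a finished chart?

Give the chart three temperature columns. Relaxation alone may echo the controller yet overestimate the interval by half, and miss the shift-derived temperature by around 10 K. Reports conflict, so your probe needs its own comparison.

Have the script also log the bromine position, which falls 0.025 ppm per kelvin of warming. Correct for drift and anchor it at a known temperature while spinning slowly.

Next, spin sealed neat methanol at identical speed and flows, calculating kelvin from its ppm peak spacing: 409.0 − 36.54Δ − 21.85Δ². Recommend that column once another supports its span within 1–2 K.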